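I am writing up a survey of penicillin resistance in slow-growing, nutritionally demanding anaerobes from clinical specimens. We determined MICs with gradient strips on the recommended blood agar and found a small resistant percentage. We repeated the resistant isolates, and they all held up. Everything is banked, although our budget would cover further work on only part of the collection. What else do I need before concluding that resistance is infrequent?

Spend that budget mainly on isolates you called susceptible. Strips can understate penicillin MICs in these anaerobes, and repeating resistant results cannot show what was overlooked. Perhaps half the resistance could be missing, although the evidence is too limited to supply a correction factor.

1. Draw a random sample of the susceptible isolates for agar dilution, and add your few resistant ones.
2. Prepare doubling penicillin concentrations spanning your existing breakpoint in Brucella agar containing 5% sheep blood, hemin and vitamin K. Inoculate about 100,000 colony-forming units per spot, include reference strains and growth controls, and incubate anaerobically for 48 hours.
3. Let p be the confirmed strip-resistant share of the whole collection and q the share of sampled susceptibles that turn out resistant. Report p + (1 − p)q.

If agar dilution is out of reach, a nitrocefin beta-lactamase test is a reasonable cross-check, but a negative does not exclude resistance. In that case, give the strip count and interval, and explain that the real rate may be considerably higher because susceptible results went unconfirmed.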